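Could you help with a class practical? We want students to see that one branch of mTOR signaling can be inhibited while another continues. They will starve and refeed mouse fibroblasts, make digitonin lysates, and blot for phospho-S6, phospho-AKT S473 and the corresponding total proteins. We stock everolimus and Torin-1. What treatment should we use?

You are relying on a drug's selectivity, which is only dependable for the kind of measurement that established it. Carried over to binding, it can mislead: short everolimus exposure reduces Rictor as well as Raptor in an mTOR pull-down, for reasons still unclear.

Your students, however, will measure phosphorylation and draw conclusions about phosphorylation. In these cells, brief everolimus does spare phospho-AKT, so the textbook choice is right. Torin-1 would suppress both branches.

Starve for twelve hours, adding 40 nM everolimus or vehicle for the last hour and throughout an hour of refeeding. Normalise each phosphoprotein to its total, and expect phospho-S6 to fall while phospho-AKT stays near vehicle.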